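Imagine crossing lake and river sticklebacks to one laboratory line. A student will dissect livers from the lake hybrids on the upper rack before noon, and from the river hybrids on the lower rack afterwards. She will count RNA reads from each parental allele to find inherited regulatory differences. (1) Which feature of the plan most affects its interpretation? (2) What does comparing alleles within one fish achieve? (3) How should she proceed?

(1) Ancestry coincides with both dissection time and rack, so the contrast is confounded.

(2) It cancels only influences that scale both alleles alike. In maize leaves in the field, ratios at a minority of genes vary with collection order, through time or position or both. Whether fish livers behave similarly isn't established, so she should check her ratios against order.

(3) She should spread both groups across racks, alternate them at dissection, and fit log ratios on ancestry, rack and recorded order. She should claim divergence only for differences that remain under that design and model.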